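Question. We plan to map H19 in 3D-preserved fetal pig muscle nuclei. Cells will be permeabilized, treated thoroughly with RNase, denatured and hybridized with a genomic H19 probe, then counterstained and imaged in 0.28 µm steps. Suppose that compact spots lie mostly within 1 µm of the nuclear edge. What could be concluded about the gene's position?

Model answer. A gene's position is being read from a spot, which misleads if the thing detected can leave its source and persist elsewhere. In PET cell tracking, for instance, radioactive metal escapes dying cells and lodges in bone, suggesting cells where there are none. Likewise, most single H19 RNA spots in this tissue lie away from both loci, probably through migration, so RNA FISH alone locates only RNA.

That error requires a detectable product separate from the gene. Here RNase removes the transcripts, and denaturation opens the chromosomal DNA to the probe. Each spot is therefore the locus itself. Measure from spot centres to the edge as usual, and conclude that H19 loci lie mostly near the periphery in these cells, without assigning either copy as the expressed one.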